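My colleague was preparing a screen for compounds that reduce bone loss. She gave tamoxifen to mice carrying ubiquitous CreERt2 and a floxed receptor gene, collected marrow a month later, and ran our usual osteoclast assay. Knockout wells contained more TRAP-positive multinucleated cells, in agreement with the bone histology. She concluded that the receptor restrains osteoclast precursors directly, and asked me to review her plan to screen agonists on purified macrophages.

The screen depends on the receptor acting in macrophages, and her assay has not shown that. Her cells lost the receptor, but they also lived for a month in an animal whose other tissues had lost it. Changed hormones, cytokines or stroma could have left them readier to differentiate. Such carry-over can produce the whole difference even if the receptor does nothing in macrophages, in which case her screen would omit the cells that matter.

Agreement with histology offers no protection, because one altered environment could cause both observations. More mice would repeat the ambiguity. I recommended this experiment before she orders compounds.

1. Isolate macrophages from several floxed CreERt2 mice and Cre-negative littermates, none previously dosed with tamoxifen.
2. Give half of each preparation vehicle and half 300 nM 4-hydroxytamoxifen for 72 hours, before any RANKL. This is the decisive step, because both halves have the same past. Adjust exposure if deletion or survival is poor.
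3. Check the receptor itself by immunoblot or genomic qPCR. A Cre reporter may exaggerate deletion.
4. Differentiate with standard and submaximal RANKL, so that a plateau cannot conceal an increase. Use M-CSF alone as the negative control.
5. Count osteoclasts, assay secreted TRAP and measure hydroxyapatite resorption.
6. Subtract vehicle from treated values for each mouse. Subtract the mean Cre-negative difference from the mean Cre-positive difference, and compare the confidence interval with her original effect.

If the increase returns, macrophages are a defensible screening system. If efficient deletion rules out an increase of that size, action in other cells is more likely, and she should locate them with lineage-restricted Cre lines first. An earlier progenitor role, or a ligand missing from the medium, would remain possible.

For now, her proposal can say that knockout marrow has greater osteoclast-forming capacity, with the site of receptor action unresolved.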